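A sample keeps reacting until something stabilises it. Leave mouse blood on ice for two hours and it can lose most of its plasma arginine while ornithine climbs, probably because arginase is still converting one into the other. The analysis may be flawless, yet it describes the tube more than the mouse. In general, delay shrinks one quantity and inflates whatever that turns into.

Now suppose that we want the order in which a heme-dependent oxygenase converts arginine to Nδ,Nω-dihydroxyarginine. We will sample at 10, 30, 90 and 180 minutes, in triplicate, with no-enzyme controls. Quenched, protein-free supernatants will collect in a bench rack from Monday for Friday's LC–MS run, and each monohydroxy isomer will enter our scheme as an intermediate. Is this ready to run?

Our rack, like that ice bucket, gives chemistry extra time. Dihydroxyarginine stands to be lost, as arginine is in blood, and monohydroxyarginine to gain, like ornithine. We could undercount double hydroxylation and draw a first step that never occurs. There is one difference: removing protein helps protect plasma, but our product disappears even with the protein gone. Nor will our controls notice, since they never contain it.

Dihydroxyarginine probably reverts on its own, and losing its Nδ hydroxyl would leave the Nω isomer posing as an intermediate. So revise the plan. Inject each time point promptly, at a constant delay, distinguishing the isomers by MS/MS. Then return the vials to the bench and remeasure against an internal standard after hours, a day and a week. If an isomer grows while dihydroxyarginine fades, give it an arrow from arginine only on independent evidence.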